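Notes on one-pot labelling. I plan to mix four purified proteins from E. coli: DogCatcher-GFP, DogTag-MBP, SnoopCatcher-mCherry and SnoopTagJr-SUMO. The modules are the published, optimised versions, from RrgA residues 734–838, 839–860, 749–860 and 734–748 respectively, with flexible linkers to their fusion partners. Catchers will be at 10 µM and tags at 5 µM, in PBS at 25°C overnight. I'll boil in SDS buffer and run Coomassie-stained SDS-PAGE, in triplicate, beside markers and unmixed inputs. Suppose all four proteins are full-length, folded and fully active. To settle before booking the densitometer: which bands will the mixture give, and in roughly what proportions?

Independent pairs would give 5 µM of each conjugate and leave 5 µM of each Catcher. But are they independent? Both are cut from the same RrgA domain, whose isopeptide bond joins Lys742 to Asn854. DogCatcher carries that lysine within a SnoopTag-like N-terminus, and SnoopCatcher carries the asparagine within a DogTag-like C-terminus. Each Catcher therefore contains a version of the other's tag, and I should expect them to bond together.

The free tags probably react faster, since they need no competing structure displaced. However, they can consume only half of each Catcher, leaving about 5 µM of each to react overnight. That product will survive boiling in SDS.

Rough masses are 85 kDa for DogCatcher-GFP joined to DogTag-MBP, 55 kDa for the Snoop conjugate and 80 kDa for the joined Catchers. The two largest could overlap and inflate my apparent Dog yield. I'll run all six pairwise mixtures before booking densitometry. For clean labelling, I'd replace one pair with SpyTag003/SpyCatcher003.

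I expect three product bands: the two intended conjugates at up to about 5 µM each, plus a DogCatcher–SnoopCatcher conjugate, with the free Catcher bands near 40 kDa correspondingly depleted and little free tag. The products could approach 1:1:1 in moles if cross-coupling finishes, but its actual share needs measuring.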